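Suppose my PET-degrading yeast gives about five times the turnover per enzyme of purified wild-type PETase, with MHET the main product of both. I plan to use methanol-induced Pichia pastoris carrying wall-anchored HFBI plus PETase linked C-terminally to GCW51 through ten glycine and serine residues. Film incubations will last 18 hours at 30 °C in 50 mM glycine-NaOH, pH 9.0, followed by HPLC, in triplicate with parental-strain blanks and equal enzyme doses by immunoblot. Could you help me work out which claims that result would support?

PETase is a compact, single-domain hydrolase that binds PET in a shallow surface cleft, with its C-terminus away from that site. Ten glycine and serine residues make a flexible tether that puts little strain on the fold. To undermine your comparison, the linker would have to reshape the cleft from a distance, which is unlikely and would usually cost activity. Higher turnover with the same main product gives no reason to suspect that.

With the parental blanks subtracted and enzyme doses matched, you can claim that the displayed PETase is active, and that your whole-cell catalyst releases about five times as much product per enzyme as purified wild-type PETase on this film over 18 hours at 30 °C and pH 9.0. You can also say that display preserves MHET as the main product.

The fivefold gain belongs to the system as a whole, and an 18-hour yield does not measure intrinsic kcat. HFBI-mediated adhesion and a longer enzyme lifetime are reasonable explanations to propose for it.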